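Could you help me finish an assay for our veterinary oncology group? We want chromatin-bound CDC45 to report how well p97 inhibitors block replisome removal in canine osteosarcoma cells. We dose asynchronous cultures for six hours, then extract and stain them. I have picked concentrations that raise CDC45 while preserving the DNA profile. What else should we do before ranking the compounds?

First find out whether the cells still move through S phase at those concentrations. In human lines, this exposure appears to halt every phase at once, preserving the profile. Since stalled forks keep CDC45, your ranking could partly reflect stalling. Arrest outside S phase is inferred from markers, and dog cells may differ, so test yours directly.

Pulse cultures with 10 µM EdU for 30 minutes before dosing, and save a starting sample. Wash, add each compound or vehicle, and sample at three hours, six hours, and once vehicle cells finish replicating. Stain for EdU and DNA.

For labelled cells that have not divided, subtract the G1 peak from their mean DNA signal and divide by the distance between the G1 and G2 peaks. Confirm that vehicle values rise from roughly 0.5 towards 1, then compare each compound's gain. Check synthesis separately with an endpoint EdU pulse.

Where both are normal, compare compounds by G2 CDC45. Where cells lag, flag the score as ambiguous and check retention independently by depleting UBXN7.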